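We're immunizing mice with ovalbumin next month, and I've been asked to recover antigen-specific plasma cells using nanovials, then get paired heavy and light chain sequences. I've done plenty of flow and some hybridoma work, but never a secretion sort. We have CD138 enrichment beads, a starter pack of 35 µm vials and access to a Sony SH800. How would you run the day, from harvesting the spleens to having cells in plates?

I'd capture secreted IgG and detect it with fluorescent ovalbumin, harvesting four to five days after boosting. Rehearse the sort beforehand, ideally with a hybridoma.

The day before, coat vials with streptavidin if needed, then biotinylated anti-CD45 and anti-mouse IgG Fc, starting around 20 µg/mL each. Anti-CD138 also captures plasma cells, but your beads may block it.

In the morning, dissociate spleens gently, enrich for CD138 and wash three times to remove free antibody. Work cold and without azide. Even on ice, stray IgG can label other cells' vials, so add unconjugated anti-mouse IgG Fc to the cells just before loading. Try 25 µg/mL, piloting with and without it, as the benefit for mouse cells is uncertain. Load roughly one cell per vial for an hour on ice, rinse away unbound cells and blocker over a 20 µm strainer, and recover the vials. Dilute into several milliliters of blocker-free medium for 30 minutes at 37 °C.

Wash cold and stain for 30 minutes with ovalbumin, noncompeting anti-IgG, anti-CD138 and a viability dye. Set gates using empty vials and an unimmunized mouse.

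Use the 130 µm chip in single-cell mode, checking deposition microscopically first because vials may need an adjusted sort delay. Sort live, CD138-positive, IgG-positive, ovalbumin-positive events into PCR plates containing lysis buffer with RNase inhibitor. Spin, freeze on dry ice and store at −80 °C for nested heavy and light chain RT-PCR.

For thousands of hits, bulk sorting for 10x V(D)J is more practical. Save some splenocytes for ovalbumin ELISpot to confirm the response.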